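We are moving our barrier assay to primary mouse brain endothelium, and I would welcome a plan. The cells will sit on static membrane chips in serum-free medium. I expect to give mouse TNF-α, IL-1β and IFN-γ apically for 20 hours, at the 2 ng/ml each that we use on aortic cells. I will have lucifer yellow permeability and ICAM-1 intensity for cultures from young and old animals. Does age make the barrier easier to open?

A permeability value sums dye passing between attached cells and dye pouring through vacant patches. If your dose strips both cultures, young and old could look alike whatever their junctions do.

That risk is real in human iPSC-derived brain endothelium on static, serum-free nanomembrane chips. There, this mixture causes some leak at 10 pg/ml each, breaks most barriers at 25, and removes cells at 50 to 100. The pattern is known for a single human line, so your mouse cells need their own titration.

Give both age groups 0, 1, 10, 25, 50 and 100 pg/ml each, plus 2 ng/ml, keeping your medium, timing and dosing side. Examine them alive by phase contrast, and report unusable chips for each age. Run the dye for an hour, then obtain endothelial permeability from 1/Pe = 1/Ps − 1/Pm, with Ps from seeded chips and Pm from coated, empty ones. Compare Pe and ICAM-1 with each group's untreated controls.

Make 25 pg/ml your first candidate for the age comparison. Move down if coverage suffers, and up only if the barriers stay tight.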